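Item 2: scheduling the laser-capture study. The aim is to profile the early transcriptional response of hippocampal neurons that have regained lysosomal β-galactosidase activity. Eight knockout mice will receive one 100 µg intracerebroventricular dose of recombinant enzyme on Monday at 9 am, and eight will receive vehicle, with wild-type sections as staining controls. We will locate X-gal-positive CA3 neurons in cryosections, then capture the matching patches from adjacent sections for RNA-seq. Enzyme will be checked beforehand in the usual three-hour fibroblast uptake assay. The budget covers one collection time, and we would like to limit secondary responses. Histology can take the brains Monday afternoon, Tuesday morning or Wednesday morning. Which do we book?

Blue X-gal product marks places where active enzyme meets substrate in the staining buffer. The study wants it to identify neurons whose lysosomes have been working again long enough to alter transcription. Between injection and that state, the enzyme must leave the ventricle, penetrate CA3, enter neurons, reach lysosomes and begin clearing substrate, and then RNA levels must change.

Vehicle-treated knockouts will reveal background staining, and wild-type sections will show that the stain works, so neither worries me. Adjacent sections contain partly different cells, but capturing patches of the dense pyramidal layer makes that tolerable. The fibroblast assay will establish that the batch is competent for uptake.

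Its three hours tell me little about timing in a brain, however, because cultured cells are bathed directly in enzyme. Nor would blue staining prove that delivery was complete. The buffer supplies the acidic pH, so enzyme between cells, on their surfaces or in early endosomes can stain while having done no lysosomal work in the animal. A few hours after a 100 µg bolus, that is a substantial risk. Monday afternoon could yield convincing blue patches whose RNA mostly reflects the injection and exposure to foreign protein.

Would Tuesday be late enough? The response we want starts when enzyme reaches neuronal lysosomes, and nothing in the plan measures how long that journey takes. Collecting a day late adds some secondary changes, whereas collecting a day early could leave sixteen brains with no corrected neurons to capture. That makes me wary of Tuesday, but I cannot reason my way to an arrival time.

The guidance here is empirical. After a single ventricular dose of this size, X-gal staining can still lie mainly around blood vessels a day later, with hippocampal neurons turning positive only at about two days. The evidence is thin and the cause of the delay is unknown, but if it holds here, Wednesday is still early from the neurons' point of view.

I would book Wednesday morning, 48 hours after dosing. Before capture, I would examine one stained section per brain, scoring the CA3 pyramidal layer separately from vessels against the wild-type and vehicle sections, to confirm that the blue patches really are neurons.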